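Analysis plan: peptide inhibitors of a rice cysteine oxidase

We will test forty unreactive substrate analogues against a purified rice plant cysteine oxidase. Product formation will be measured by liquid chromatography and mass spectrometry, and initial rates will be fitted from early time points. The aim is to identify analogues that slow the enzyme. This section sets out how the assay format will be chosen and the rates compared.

A pilot will precede the screen. Arabidopsis PCO4, when preincubated with RAP2.12 mimics at tenfold excess over substrate, runs several times faster than enzyme held alone, whereas simultaneous addition gives little or no gain. The rice enzyme may behave differently, so we treat apparent activation as a risk to check. Preincubation alone would not show whether a result depended on the protocol.

Four analogues will each be placed in the enzyme mix or, in parallel, the substrate mix. After six minutes the mixes will be combined to identical final concentrations. For each order, we will calculate the rate with analogue divided by the rate with that order's vehicle. Unrelated peptides at equal concentration will define nonspecific enhancement.

Enzyme will also be assayed straight after dilution, with and without analogue. A held control that falls below fresh enzyme will prompt revision of the holding conditions before anything else.

If the ratios agree, we will screen with preincubation. If preincubation still elevates rates, we will try simultaneous addition and retain a preincubated condition for slow binders.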